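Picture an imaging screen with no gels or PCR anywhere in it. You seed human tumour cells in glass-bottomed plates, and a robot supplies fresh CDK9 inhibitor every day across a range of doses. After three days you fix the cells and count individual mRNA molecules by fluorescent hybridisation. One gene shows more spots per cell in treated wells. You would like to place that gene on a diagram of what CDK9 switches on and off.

Before you draw the arrow, remember that those spots show where the cells ended up after three days of adjusting. A message can fall within hours of CDK inhibition and be back the next day, although the kinase's target remains poorly phosphorylated. The phosphorylation can return too. Fish larvae in regularly replenished flavopiridol can regain it, with extra Cdk9 and a reversed gata4 response. Neither a better microscope nor more doses will reveal that history.

So fix sister plates at two hours, four hours and each day until the finish. Count spots on every plate, and stain matching wells for phospho-Ser2, total RNA polymerase II and CDK9. Express nuclear phospho-Ser2 relative to total polymerase, then divide by the vehicle value from that plate.

Now find the first plate where that number is convincingly under one. Its spot counts give your provisional arrow, which you should test by depleting CDK9 genetically and measuring the protein left. If the counts reverse afterwards, suspect rebound, however dim the phospho-Ser2 stain remains.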